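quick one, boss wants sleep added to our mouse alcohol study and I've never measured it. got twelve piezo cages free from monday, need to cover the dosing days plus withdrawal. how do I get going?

House one mouse per cage on Monday, six alcohol and six controls, staggering cohorts if you have more. Allow two to three days to acclimate, record three baseline days, then continue through dosing and a week of withdrawal. Check now that your protocol covers single housing.

Have the cages' owner show you the software. Use thin, equal bedding and a 12:12 light cycle, avoid vibration, and disable computer sleep and updates. Dose at a fixed time, check signals daily and log disturbances.

Compare hourly sleep, light and dark totals, and bout length against baseline and controls. Piezo can score intoxication as sleep and withdrawal tremor as wake, so add video and analyze the hours after dosing separately. A sedated but awake mouse can look asleep on video too, so plan an EEG/EMG subset if your boss wants true sleep time during intoxication, REM or sleep depth.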